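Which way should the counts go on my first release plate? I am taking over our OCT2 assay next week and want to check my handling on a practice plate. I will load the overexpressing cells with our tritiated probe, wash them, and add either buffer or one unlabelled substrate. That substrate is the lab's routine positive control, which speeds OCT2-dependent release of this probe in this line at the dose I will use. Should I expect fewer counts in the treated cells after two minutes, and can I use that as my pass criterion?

Yes, expect fewer counts in the cells and more in the buffer.

The direction is in doubt when you bring in a partner whose effect on your probe is unknown, because some substrates slow release. For example, sumatriptan roughly doubles the dobutamine retained by HEK293 cells overexpressing OCT1. That is why an unfamiliar pair deserves its own efflux measurement, and why a candidate that fails to speed release needs a direct uptake test before being called a non-substrate.

Your partner, however, is the routine positive control. Its effect is established for the same probe, cells and dose, and is known to depend on the transporter. Trans-stimulation is the correct expectation, and you have no need to characterise the pair again.

Follow the usual protocol, subtract background, and divide the counts remaining in treated cells by those remaining in buffer-only cells. If the ratio is not below one, check your loading, timing and control solution. Pass the plate when the ratio falls within the lab's normal range for that control.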